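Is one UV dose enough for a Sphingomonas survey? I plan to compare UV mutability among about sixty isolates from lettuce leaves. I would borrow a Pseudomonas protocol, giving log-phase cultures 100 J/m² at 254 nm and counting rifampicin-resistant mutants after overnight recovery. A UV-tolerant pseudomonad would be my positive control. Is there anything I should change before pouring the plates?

Best answer: Add 5 J/m², and try it on a few isolates first. In log-phase Pseudomonas fluorescens and P. putida, your planned dose makes the response look smaller than it is, sometimes erasing it, while the low dose reveals increases of severalfold or more. Tolerant controls keep responding at 100 J/m², so yours would not flag the loss. Sphingomonas may behave the same way.

Pick a handful of isolates, including UV-sensitive ones if you can, and split at least three independent cultures of each among 0, 5 and 100 J/m². Run controls with and without Pol V throughout. Plate for survival immediately, then for resistant and viable cells after recovery. Calculate resistant cells per viable cell, correcting for dilution and plated volume, and divide each irradiated value by its unirradiated partner.

Keep any clear high-dose positives. Where the controls work but an isolate responds to neither exposure, explore further doses. If the low dose uncovers or strengthens responses in your pilot, use it for all sixty.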